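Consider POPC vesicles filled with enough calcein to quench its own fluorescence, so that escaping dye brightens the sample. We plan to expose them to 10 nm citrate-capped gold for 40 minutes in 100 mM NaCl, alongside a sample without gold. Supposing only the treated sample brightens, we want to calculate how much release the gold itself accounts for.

Write release, normalised to detergent lysis, as R = b + gG + sS + jGS. Here G and S equal 1 when gold or NaCl is present and 0 otherwise, b is background, and j is their joint effect.

In saline, treated minus blank equals g + j. A flat blank constrains only b + s. Replacing NaCl with osmotically matched sucrose makes that difference g, and subtracting the two differences gives j.

For these vesicles and particles, g and s are negligible and j dominates. Measure all four combinations on one batch, and report g + j as release in saline and g as release in sucrose.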